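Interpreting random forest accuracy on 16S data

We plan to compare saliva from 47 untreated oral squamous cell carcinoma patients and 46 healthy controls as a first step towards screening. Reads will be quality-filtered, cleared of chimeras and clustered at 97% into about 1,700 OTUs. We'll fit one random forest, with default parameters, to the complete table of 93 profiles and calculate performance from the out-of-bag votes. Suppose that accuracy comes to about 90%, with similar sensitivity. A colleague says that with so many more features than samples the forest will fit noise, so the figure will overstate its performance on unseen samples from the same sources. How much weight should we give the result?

With 1,700 OTUs and 93 samples, individual trees will certainly fit noise. For that to inflate your figure, however, the samples being scored would have to influence the trees scoring them. Each tree omits roughly 37% of the samples, and each out-of-bag prediction uses only trees that never saw that sample. A forest that had learned only noise would score around 50%, or somewhat below.

Optimism could enter if you selected OTUs using the diagnoses or tuned many models and kept the best. You are fitting one default forest to the complete table, and the filtering and clustering ignore the labels, so neither applies. Your sample size does limit precision, with 84 correct out of 93 giving a 95% interval of roughly 82–95%, and a somewhat wider one for sensitivity.

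You can therefore treat about 90% as a fair estimate for unseen samples from the same sources. It would be good evidence that salivary profiles distinguish these patients from these controls, and a sound first step towards screening.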